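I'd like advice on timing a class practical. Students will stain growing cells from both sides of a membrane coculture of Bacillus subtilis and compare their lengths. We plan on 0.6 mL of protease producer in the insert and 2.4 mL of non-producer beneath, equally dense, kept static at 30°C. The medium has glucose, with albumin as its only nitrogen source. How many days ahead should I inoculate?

Any date assumes that a small group of enzyme makers can get a much larger group growing. With fewer makers, it is natural to expect just a longer wait. But when everyone shares the digest, growth can fail altogether, probably because too little reaches the cells that paid for it.

Your lower compartment makes non-producers 80% of the inoculum. With Bacillus on albumin, both sides may then show no measurable growth, so starting earlier may not help. Your students could end up measuring starved cells and spores.

Give the producer the 2.4 mL well and the non-producer the insert. This lowers the fraction to 20%, which should support both. Then rehearse before fixing the date, since labs report different outcomes with different microbes, and some mixtures merely lag or even finish ahead. In the new layout, try 20%, 50% and 80% non-producers at two albumin concentrations. Set aside nine days initially, and follow each to its plateau. Pick a mixture that grows reliably, and time the inoculation so that the class falls while both curves are still rising.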